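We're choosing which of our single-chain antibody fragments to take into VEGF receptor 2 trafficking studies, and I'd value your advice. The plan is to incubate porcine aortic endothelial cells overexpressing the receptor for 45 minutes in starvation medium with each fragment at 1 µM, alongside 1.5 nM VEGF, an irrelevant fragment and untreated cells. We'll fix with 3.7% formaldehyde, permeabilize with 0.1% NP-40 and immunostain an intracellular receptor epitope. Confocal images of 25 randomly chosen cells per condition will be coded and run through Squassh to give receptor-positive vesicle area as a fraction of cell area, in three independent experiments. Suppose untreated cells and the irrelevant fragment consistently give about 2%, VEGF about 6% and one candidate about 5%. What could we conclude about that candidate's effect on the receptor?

The candidate raises vesicle area 2.5-fold, adding three percentage points against VEGF's four. I first check whether supply or timing distorts that comparison. Assuming 1 mL of medium, 1.5 nM VEGF provides about 10^12 molecules, against roughly 10^10 to 10^11 receptors on 100,000 overexpressing cells, and the fragment is about 700 times more abundant still. Neither should run out. Endocytosis takes minutes to tens of minutes, so 45 minutes allows accumulation. VEGF may already have sent some receptor for degradation, however, and vesicle area isn't proportional to receptor number, so I wouldn't call the candidate 75% as effective.

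Could the fragment alter detection or disturb the cells nonspecifically? It binds outside the cell while the stain recognises an intracellular epitope, so masking is implausible. The irrelevant fragment stays at 2%, arguing against a general effect of adding 1 µM protein. Cell shrinkage would have to remove about 60% of the area to turn 2% into 5%, which would be obvious in the images.

I also wonder whether surface clusters could be scored as vesicles, since these flat cells are, at their edges, about as thin as a confocal section. Clusters would have to cover an extra 3% of the cell to explain everything. A monovalent fragment has little ability to crosslink receptors, so this would probably require appreciable dimers or aggregates. Endosomal accumulation is the likelier reading, especially if the puncta resemble those produced by VEGF.

I would conclude that the candidate drives VEGFR2 into intracellular vesicles without added VEGF, most likely by promoting internalisation, and I would take it forward. This endpoint doesn't separate faster uptake from slower recycling or degradation, nor does it show receptor activation. A surface-biotinylation time course and a phospho-VEGFR2 blot would address those questions in the trafficking studies.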